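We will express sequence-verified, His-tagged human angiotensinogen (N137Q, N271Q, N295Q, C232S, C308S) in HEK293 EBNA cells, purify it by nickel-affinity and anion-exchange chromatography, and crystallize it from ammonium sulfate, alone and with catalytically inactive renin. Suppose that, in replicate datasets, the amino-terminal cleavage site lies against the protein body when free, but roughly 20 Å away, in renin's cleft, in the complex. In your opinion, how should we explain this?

The best explanation is that renin binding is accompanied by a substantial conformational change in angiotensinogen. The cleavage site is sheltered against the body of the free protein, and the amino-terminal tail moves out to place the Leu10–Val11 bond in renin's active site. Because the renin is inactive, the crystal captures the substrate poised for cleavage.

A displacement of 20 Å is far beyond coordinate error, and it recurs across datasets. The destination also makes chemical sense, since that bond must enter the cleft to be cut.

One might wonder whether N137Q disturbs the neighbouring Cys18–Cys138 disulfide, which tethers the tail. For that to mislead us, the substitution would have to prevent the two cysteines from pairing, and there is little reason to expect this. Asparagine to glutamine is a conservative change that removes a surface glycosylation site. Both bonding cysteines remain, and the protein folds in the oxidizing secretory pathway of human cells. The two cysteines replaced by serine are the unpaired ones, so their removal reduces opportunities for mispairing. The same construct is also used in both crystals, and the disulfide can be read from the electron density during ordinary model building.

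The structures therefore support a rearrangement that delivers a sheltered cleavage site to renin. As views of the two end states, they leave open whether renin induces the movement or captures a briefly exposed conformation.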